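A protein chemist would naturally trust a published melting temperature after adding a mild detergent. Yet a protein can melt much lower in such a formulation, probably because detergent binds its greasy interior as it opens. A storage test at body temperature then starts with partly unfolded material.

A microbiologist likewise trusts a buffer in which bacteria grow well. But concentrated phosphate that is harmless alone can sharply strengthen inhibition by organic acids, possibly through ionic strength. In both cases, a plentiful helper has side effects that emerge under a second stress.

**Exercise**

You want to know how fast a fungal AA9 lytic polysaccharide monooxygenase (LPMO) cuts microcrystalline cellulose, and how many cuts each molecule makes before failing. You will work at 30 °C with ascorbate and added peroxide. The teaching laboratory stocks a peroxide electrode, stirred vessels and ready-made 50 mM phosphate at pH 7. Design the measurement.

**Solution**

Taking the ready-made buffer would fix one ingredient at a huge excess, where slight effects become substantial. Phosphate would be the helper, and peroxide the second stress, like the warmth or the acid. Both answers could come out low and be recorded as properties of the enzyme.

The resemblance doesn't supply the chemistry. Phosphate is known to slow copper reduction about tenfold in some LPMOs and to hasten their inactivation. The slower reduction lowers output only when re-reduction is limiting, so make three comparisons with MOPS at matched pH.

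- For initial rate, start with 100 µM each of ascorbate and peroxide, diluting the enzyme until the slope is resolved.
- For reduction, vary ascorbate from 25 to 800 µM and look for a buffer gap that widens as it falls.
- For lifetime, record total turnover, and confirm inactivation by adding fresh enzyme while peroxide remains.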